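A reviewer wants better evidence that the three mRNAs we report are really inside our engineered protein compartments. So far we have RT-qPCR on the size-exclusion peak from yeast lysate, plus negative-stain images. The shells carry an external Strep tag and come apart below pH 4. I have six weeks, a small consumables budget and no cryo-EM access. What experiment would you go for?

I'd do RNase protection on Strep-purified shells, comparing intact with acid-opened ones. RNA that is enriched over a shell-free control and becomes digestible only when the shell opens is strong evidence for encapsulation.

1. Capture the size-exclusion peak on Strep-Tactin, wash with 500 mM NaCl and elute. Make three independent preparations, with an untagged control for resin binding. Take the same size-exclusion fractions from an equal amount of shell-free yeast through every step too, since host complexes may co-purify and shield RNA until acid disrupts them.
2. Split each into intact and opened samples, with and without RNase. Open at pH 3.5 for 15 minutes, then dilute and neutralise. Give intact samples premixed acid and base.
3. Add a naked control transcript, then digest with 10 µg/mL RNase A plus T1 for 30 minutes at 25°C in about 150 mM salt.
4. Stop in TRIzol, add a second spike-in for recovery, and assay your three mRNAs, both spikes and ACT1, including no-RT controls.

Your mRNAs should largely survive in intact shells, well above their levels in equal volumes of the shell-free control, but drop at least tenfold after opening and digestion. The naked transcript should vanish in both digests, and acid alone should change little.

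The main trap is reassembly on neutralisation, so spend week one checking by negative stain. If the shells reclose, digest at low pH with RNase T2, confirming activity with the naked transcript.

Should the reviewer suspect protection by surface binding, mix the three transcripts with preassembled shells and show that the added RNA is digested.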